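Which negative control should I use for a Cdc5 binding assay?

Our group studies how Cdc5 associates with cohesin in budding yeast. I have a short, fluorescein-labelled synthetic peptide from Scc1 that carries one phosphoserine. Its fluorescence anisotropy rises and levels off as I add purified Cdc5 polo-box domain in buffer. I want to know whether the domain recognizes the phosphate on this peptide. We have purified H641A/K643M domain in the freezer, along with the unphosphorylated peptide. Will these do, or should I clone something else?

Those will do, so go ahead with H641A/K643M.

That mutant, which lacks the two phosphate-contacting "pincer" residues, can mislead when it is used to test recruitment in cells. There it keeps half or more of the ChIP signal at cohesin sites, possibly because its intact cleft can still engage a partner with several docking sites, and abolishing recruitment takes a cleft mutation. You have a purified domain and one short peptide with a single phosphate, and your question is about that phosphate. Pincer mutations cripple exactly this kind of binding.

1. Put both proteins into the same buffer and measure their concentrations. Check by gel filtration or thermal melting that the frozen mutant is still well behaved, since damaged protein would also fail to bind.

2. Hold the labelled phosphopeptide at a fixed concentration well below the expected dissociation constant, Kd.

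3. Titrate wild-type and mutant domains over the same range, going high enough to saturate the wild type. Include peptide-only wells, and protein-only wells for background.

4. Titrate the wild type against the unphosphorylated peptide, which should carry the same label.

5. Read the plate once the signal is stable, and repeat with fresh dilutions.

6. Fit r = r_free + (r_bound − r_free) × [P]/(Kd + [P]), where r is anisotropy and [P] is protein concentration. If a curve does not approach saturation, report a lower limit for Kd.

If both the mutation and the missing phosphate greatly weaken binding, conclude that the domain recognizes this peptide through its phosphate in the usual way. You need no further construct for that claim.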